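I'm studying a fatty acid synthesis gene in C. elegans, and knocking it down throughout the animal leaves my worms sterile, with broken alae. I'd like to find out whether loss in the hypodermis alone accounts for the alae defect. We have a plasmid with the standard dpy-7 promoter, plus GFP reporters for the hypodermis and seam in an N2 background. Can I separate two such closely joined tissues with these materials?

Probably, but replace your promoter with dpy-7syn1. The standard one is weakly expressed in dividing seam cells and could knock your gene down there directly.

Stay in N2. Although its RNAi is systemic, a hypodermal hairpin can strongly silence its own tissue while leaving the seam visibly unaffected, so crossing to a transport mutant now may be wasted work.

Assemble dpy-7syn1, an outron, a few hundred base pairs of sense exon, an intron, the matching antisense arm and the p10 3′UTR. Target GFP first and include a red co-marker. Photograph each reporter at an exposure chosen on siblings without the array, and grade each animal's signal as absent, reduced or unchanged. Expect most carriers to lose much or all hypodermal GFP and keep their seam GFP. Then target your gene and compare alae and fertility with those of non-carriers.

Do run that control at your own stage and array dose, because reports of spread are mixed and slight seam knockdown hasn't been excluded. If the seam dims, try a sid-1 mutant. Rescue implicates transport, whereas continued silencing suggests leaky expression.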